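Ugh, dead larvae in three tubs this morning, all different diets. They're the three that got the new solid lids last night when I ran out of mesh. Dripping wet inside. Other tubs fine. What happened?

They almost certainly suffocated under the solid lids, probably with overheating as well. Larvae and the microbes in their feed use a lot of oxygen and give off carbon dioxide, heat and water, so a closed tub can turn lethal overnight. The dripping is that trapped water condensing. With three different diets affected and every mesh tub fine, there is no reason to suspect feed or disease.

Here is what I'd do now:

1. Take the lids off and probe the middle of the substrate, comparing it with a healthy tub. A reading above about 40 °C means heat contributed, though a normal one doesn't exclude it, as the tubs may have cooled since.
2. Hold off on throwing the larvae out. Oxygen-starved larvae can look dead and still recover. Rinse off any sludge with lukewarm water, spread them thinly on dry bran at 25 to 28 °C, and check after a few hours and again tomorrow.
3. Move any that revive to fresh, slightly drier feed. Discard those that stay limp or discolour, along with the old substrate, and wash the tubs.
4. Cover the tubs with thin cotton, muslin or old tights held on with elastic until you have more mesh. You can also cut most of the centre out of the solid lids and use them to clamp the fabric. A few punched holes won't be enough. Deep tubs can even stay open, provided the walls are dry, because larvae climb wet plastic easily.

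If this is a trial, record the three tubs as lost to a lid failure and exclude them, even if many larvae recover, since the stress will affect their growth. You can probably carry on if each diet still has at least three replicates. Otherwise, rerun those diets alongside a fresh control. I'd only look for another cause if larvae start dying in ventilated tubs too.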